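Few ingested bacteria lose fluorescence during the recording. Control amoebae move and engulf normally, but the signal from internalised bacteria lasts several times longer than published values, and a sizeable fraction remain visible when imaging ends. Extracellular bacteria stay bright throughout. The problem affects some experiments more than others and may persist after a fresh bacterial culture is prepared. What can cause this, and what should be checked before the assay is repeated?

My first suspect is the density of the amoebae at harvest. Cells grown to 2 million per ml or more can move and engulf normally yet destroy bacteria several times more slowly. That would also explain the variation between experiments and why fresh bacteria don't always help. In order, I would check these:

- The cultures may be too dense. See whether slow runs had higher harvest counts, and harvest consistently at about 0.7 million per ml for fast killing. The effect may differ between strains, so confirm it in yours.
- The amoebae may be long-passaged. Thaw an early stock and replace it monthly.
- The buffer or temperature may vary between runs. GFP loss depends partly on phagosomal acidification, so remake the buffer, check its pH and confirm 21 to 23 °C at the dish.
- The bacteria may be harder to kill or quench. Standardise the medium and culture age, then restreak from a verified stock, because a fresh culture inherits any mix-up. Capsulated strains and acid-tolerant reporters such as mCherry can give much longer signals.
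- The scoring may inflate lifetimes. Avoid saturated pixels, exclude clumps and surface-bound bacteria, and time each event from engulfment.

The quickest test is to compare sparse and dense cultures side by side, using one bacterial preparation. If both are slow, compare current and newly recovered amoebae in old and fresh buffer. If all four are slow, borrow a working bacterial strain and measure viable counts to separate survival from lingering fluorescence.

Bright extracellular bacteria are expected and show that bleaching is minimal. When you repeat the assay, record for at least two hours and keep bacteria that remain visible as censored observations in a Kaplan-Meier analysis.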